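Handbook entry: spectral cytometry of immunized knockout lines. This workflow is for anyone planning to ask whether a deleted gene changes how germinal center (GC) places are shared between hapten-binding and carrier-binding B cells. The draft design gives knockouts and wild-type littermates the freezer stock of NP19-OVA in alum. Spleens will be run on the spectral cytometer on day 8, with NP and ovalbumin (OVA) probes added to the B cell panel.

1. Replace the NP19-OVA with two lighter conjugates, about NP3-OVA and NP9-OVA. The dense stock leaves OVA binders below roughly 2% of GC B cells, so a knockout that strengthens the leading population can pass for normal on any cytometer. NP9 favors NP but admits a substantial OVA minority, and NP3 puts OVA ahead. Our bet is that dense conjugates work through avidity, with a side suspicion that they also cover OVA epitopes.

2. If making your own, react NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8.0) overnight at room temperature. As a first try, use linker-to-OVA molar ratios of 1:1 and 5:1. Be ready to raise them, since they supply less linker than the target densities require.

3. Remove free hapten, which would inflate the reading, and calculate NP per OVA as (A430/4230)/(A280/30590). The value is nominal because NP also absorbs at 280 nm.

4. Give each conjugate to separate groups of both genotypes, at 100 µg intraperitoneally, mixed 1:1 with alum. This tests the gene once with each specificity in the lead.

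5. On day 8, combine singly biotinylated OVA with streptavidin-APC at a 4.1:1 molar ratio for two hours on ice. Stain splenocytes with these fresh tetramers at 1:100 to 1:200 and NP-PE at 1:200. You need both probes because an NP-negative cell is not necessarily an OVA binder.

6. Record both frequencies, their ratio and GC size for every mouse, to distinguish altered composition from altered magnitude.

7. Read the two arms together. If knockouts move toward NP with NP9 and toward OVA with NP3, report support for exaggerated dominance. If they move toward one specificity in both arms, count naive precursors next.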